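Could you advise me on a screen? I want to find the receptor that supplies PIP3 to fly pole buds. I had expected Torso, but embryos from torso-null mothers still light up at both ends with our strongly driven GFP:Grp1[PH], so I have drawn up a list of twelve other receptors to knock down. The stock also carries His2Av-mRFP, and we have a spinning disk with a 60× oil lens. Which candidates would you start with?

Put Torso back on your list first. At high expression, that probe can decorate both ends, even more widely than usual, after Torso is gone. It might settle on other lipids when PIP3 runs short, although membrane folds or another PIP3 source remain possible.

Stand null and wild-type embryos on their posterior tips in glue, and record 20 µm stacks at 1 µm spacing twice a minute. Outline each bud in 3D, divide its mean rim intensity by its mean cytoplasmic intensity with the nucleus excluded, and average the buds within each embryo.

Use the chromosomes to set cycle 10 metaphase as zero, and plot the five minutes leading up to it. Commit beforehand to a Mann–Whitney test at zero. Sampling just two or three minutes early could wrongly clear Torso again. The evidence for that window is slim, so inspect your full curves.

If the nulls fall lower and a general membrane marker does not, Torso contributes. Leftover fluorescence may be nonspecific, so seek support from a second PIP3 probe before starting twelve crosses.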